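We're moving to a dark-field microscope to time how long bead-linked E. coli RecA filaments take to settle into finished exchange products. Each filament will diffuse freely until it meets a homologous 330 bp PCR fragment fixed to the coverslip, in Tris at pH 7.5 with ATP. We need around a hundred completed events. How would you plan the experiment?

Redesign the fixed DNA first. Hands-on experience suggests that a short blunt fragment will give you barely any stable tethers at pH 7.5. Anneal a shorter outgoing strand to the center of the anchored strand, leaving 35–40 single-stranded nucleotides at each end, complementary to the invading strand, and gel-purify it. About 10–20% of encounters should then survive washing, and around two thirds of those should move like a full-duplex standard and count as products. For a hundred events, plan on roughly 750–1,500 encounters.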